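Dear colleague,

A label earns the word "specific" in a few settings, and may mark quite different things elsewhere.

Calcein is used to follow bone mineralization in live zebrafish. On the jaw, however, it also soaks into dead cells at the tips of small skin spikes. Their glow is counted as bone, and when they are shed, the fish seems to lose mineral.

In the worm C. elegans, a transgene with a germline promoter can also be active in the intestine, possibly because its introns bind gut transcription factors. The mechanisms differ, but in both cases real signal comes from somewhere that the label's reputation leaves out. Now consider your project.

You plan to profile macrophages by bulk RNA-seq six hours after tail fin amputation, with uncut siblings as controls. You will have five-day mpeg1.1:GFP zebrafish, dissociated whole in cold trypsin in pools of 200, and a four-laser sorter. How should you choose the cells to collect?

Taking everything green would trust one label throughout an animal. Macrophages are your bone or germline, and other green cells your skin spikes or intestine. Their RNA would be assigned to macrophages, and a change in their numbers after cutting would resemble gene regulation.

Those other cells are known: metaphocytes, neutrophils, and dendritic-like and NK-like cells all express *mpeg1.1* at this age, and pass GFP and autofluorescence gates. Skin spikes can be excluded by position, but dissociation destroys position, so you need another identifier. Cross in a red *mfap4* reporter and collect live, double-positive singlets. Before fixing the gates, check by qPCR that *epcam*, *mpx*, *flt3* and *gata3* fall relative to the total green pool. Watch *flt3* particularly, since dendritic-like cells may carry both reporters.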